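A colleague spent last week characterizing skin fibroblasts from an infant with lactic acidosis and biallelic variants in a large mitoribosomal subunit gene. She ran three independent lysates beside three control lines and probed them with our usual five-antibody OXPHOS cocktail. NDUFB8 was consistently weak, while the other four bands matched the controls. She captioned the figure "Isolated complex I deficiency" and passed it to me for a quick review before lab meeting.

The blot supports a complex I defect, but "isolated" goes beyond the data. Her only complex IV marker is MT-CO2. Although mitoribosomes make it, this protein can stay at control levels while other subunits and enzyme activity fall, even in fatal disease. For now, the caption should say "NDUFB8 reduced; complex IV undetermined."

She should blot the same lysates for nuclear-encoded COX4, using a separate membrane because it runs close to NDUFB8, and normalize to total protein. She also needs respiratory chain enzyme activities. Complex IV activity below the laboratory's reference range would establish deficiency whatever MT-CO2 shows, and COX4 reproducibly below the control range would establish reduced abundance. She can call the complex spared in these cells only if activity and several subunits are normal.

The evidence for this blind spot comes from very few patients, and COX4 may not always be more sensitive, so the enzyme assay matters even if the new blot looks normal. Meanwhile, preserved MT-CO2 gives her no reason to consider the variants mild or harmless.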